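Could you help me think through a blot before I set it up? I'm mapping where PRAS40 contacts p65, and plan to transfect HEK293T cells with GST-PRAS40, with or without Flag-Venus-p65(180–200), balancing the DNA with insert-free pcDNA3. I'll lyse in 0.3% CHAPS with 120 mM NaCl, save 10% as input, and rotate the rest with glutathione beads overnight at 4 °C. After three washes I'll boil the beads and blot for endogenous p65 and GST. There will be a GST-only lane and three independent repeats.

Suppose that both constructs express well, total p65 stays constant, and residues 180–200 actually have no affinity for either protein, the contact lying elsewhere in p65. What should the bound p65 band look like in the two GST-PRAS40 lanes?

The detail that stands out is that your competitor is nearly all tag: Venus is about 27 kDa, while the 21-residue fragment is a little over 2 kDa. Since the comparison lane gets empty pcDNA3, it is natural to ask whether Venus itself could get in the way of p65 binding.

To obstruct the contact, though, Venus would have to be held at the interface. It is fused to the fragment, and in your scenario the fragment binds neither partner, so nothing brings it there. It would need an appreciable affinity of its own for PRAS40 or p65, and there is no reason to expect that of a soluble, largely inert fluorescent protein. Even when strongly expressed, it is just another bystander in a lysate already full of protein.

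The bound p65 band should therefore look about the same in the two GST-PRAS40 lanes, running at roughly 65 kDa with similar intensity whether or not the fragment is present. Endogenous p65 still has its real contact site available, its total amount is unchanged, and the bait is well expressed. Your CHAPS buffer is mild, and any loss of complex during the overnight incubation and washes will apply equally to both samples. The GST-only lane should show little or no p65, and the inputs should match.

For quantification, use unsaturated exposures and divide bound p65 by the GST-PRAS40 recovered in the same lane, which takes care of ordinary differences in expression and bead recovery. The bait runs close to p65, so use separate detection channels or parallel blots. Across your three repeats, the ratio with fragment to without should scatter around one, and you would correctly read that as residues 180–200 failing to compete for the interaction.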